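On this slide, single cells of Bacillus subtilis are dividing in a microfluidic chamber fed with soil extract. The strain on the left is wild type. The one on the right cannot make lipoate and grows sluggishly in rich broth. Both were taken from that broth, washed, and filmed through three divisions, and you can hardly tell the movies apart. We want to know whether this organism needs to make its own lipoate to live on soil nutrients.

Ordinarily we would compare division times and answer no, but that overlooks what the cells inherited. Cofactors survive washing and work repeatedly, so eight times the minimum pays for three divisions. Even a cell struggling in broth may have plenty for the chamber, where demand can differ. So film again, after raising both strains in defined medium with either ample lipoate or just enough to keep them viable while capping yield. Feed each culture extract with and without lipoate. If only the depleted mutant stalls, and lipoate revives it, our first movie probably concealed a requirement.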